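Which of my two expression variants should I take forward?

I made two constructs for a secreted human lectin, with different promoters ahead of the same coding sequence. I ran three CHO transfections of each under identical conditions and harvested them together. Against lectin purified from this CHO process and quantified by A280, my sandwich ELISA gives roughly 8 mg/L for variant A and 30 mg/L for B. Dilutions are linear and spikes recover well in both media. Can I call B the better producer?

A hasty verdict that this gap is a calibration artefact would cost you an unnecessary purification. That worry applies when different protein variants are read against one standard. They can respond severalfold differently even when each antibody alone binds them similarly, possibly because capture changes the detection site or glycosylation affects access. Linear dilutions would not rule that out.

Your variants, however, differ only in their promoters. They encode the same protein, made in the same host by the same process as your standard. The standard therefore already matches both samples, and you can do the ordinary analysis.

1. Fit a four-parameter logistic curve to the standard series on the sample plate. Check that the blanks are low and that the standards calculate back to their assigned values within your usual tolerance.
2. Keep the sample wells that fall inside the assay's working range. Rerun any sample that has none at a more suitable dilution.
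3. Read both constructs from that one curve, and multiply each result by its dilution factor.
4. Confirm that the corrected dilutions agree and that spike recovery is acceptable. You have already done this, so interference from the medium is unlikely to explain the gap.
5. Average the valid wells to obtain one titre per transfection. You have three independent values per construct, however many wells you ran.
6. Report each construct's mean and spread. For a confidence interval on the fold difference, calculate a Welch interval on the log titres and transform it back.

Your approximate ratio is 30 / 8, or 3.75. Provided the advantage is consistent across transfections, B is the better producer under these conditions. Take it forward, and estimate the culture volume as the mass you need divided by the product of its titre and your expected fractional purification recovery.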